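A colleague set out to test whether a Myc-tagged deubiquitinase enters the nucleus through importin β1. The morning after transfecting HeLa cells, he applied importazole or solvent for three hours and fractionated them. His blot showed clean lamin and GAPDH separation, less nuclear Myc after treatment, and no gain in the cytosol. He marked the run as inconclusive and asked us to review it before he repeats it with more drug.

The customary test is to look for protein lost from the nucleus reappearing in the cytosol, but that works only if the total stays constant. Importazole can shrink the pool of plasmid-expressed protein within this treatment window. A real block may roughly halve the nuclear band while also dimming the cytosolic one.

He should keep his dose and add parallel wells expressing a non-nuclear Myc protein from the same promoter, treated with drug or solvent. These supply a nuclear background and a cytosolic estimate of the overall decline.

After normalizing nuclear Myc to lamin and cytosolic Myc to GAPDH, he should divide the proportion of nuclear signal retained under drug by the proportion of cytosolic signal retained. A quotient below one across at least three independent experiments supports import dependence, provided his nuclear bands are well above background and the control has no comparable nuclear loss.

Evidence for the decline is narrow, and his enzyme may not follow the control, so both need drug and solvent whole-lysate blots. If totals plunge, he should check viability and use less drug.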